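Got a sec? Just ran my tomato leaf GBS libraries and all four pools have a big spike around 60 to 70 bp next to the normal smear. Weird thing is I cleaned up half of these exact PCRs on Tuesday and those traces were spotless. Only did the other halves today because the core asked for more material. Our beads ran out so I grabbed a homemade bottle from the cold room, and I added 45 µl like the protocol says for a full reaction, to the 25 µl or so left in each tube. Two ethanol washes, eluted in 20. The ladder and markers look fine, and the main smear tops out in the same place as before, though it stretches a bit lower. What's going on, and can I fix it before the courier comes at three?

It's almost certainly the bead ratio, and yes, you can fix it in about 30 minutes plus a trace. Adding 45 µl to 25 µl gave you 1.8x, whereas a full 50 µl reaction would have been 0.9x. The higher ratio keeps smaller fragments, which explains both the spike (leftover primers or primer dimer) and the smear stretching lower. The libraries themselves should be fine.

Clean today's four pools again:

- Let the beads warm up and vortex them thoroughly. Borrow a commercial or proven bottle if you can, since homemade batches vary in their cutoff.
- Measure each pool, bring it to 50 µl with 10 mM Tris or water, and add 45 µl of beads. If Tuesday's ratio was something other than 0.9x, match that.
- Mix well, bind for 5 minutes and leave on the magnet until clear. Save the supernatants in labelled tubes.
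- Wash twice with fresh 80% ethanol, remove the last drops and dry for a minute or two, without letting the pellet crack.
- Elute in 15 to 20 µl, then Qubit and rerun the traces. Expect a lower concentration, partly because the small material was contributing to it.

If the homemade bottle is your only option and you have time, try one pool first. A spike that persists suggests that batch retains smaller fragments than your usual beads, so repeat at 0.8x. If the library disappears, it should be in the saved supernatant, and adding another 45 µl of beads will bring it back for another try.

Keep Tuesday's material separate until the new traces match it. I wouldn't send today's as they are, since free primers can promote index hopping in indexed pools. If time gets tight, call the core and ask them to do a 0.9x cleanup on arrival, which is routine, and mark the tubes as needing it.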